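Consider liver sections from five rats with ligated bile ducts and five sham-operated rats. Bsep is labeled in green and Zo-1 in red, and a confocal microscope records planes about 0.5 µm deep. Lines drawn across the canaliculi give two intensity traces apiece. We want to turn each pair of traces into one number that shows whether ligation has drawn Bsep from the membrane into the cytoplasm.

An optical slice thinner than a canaliculus contains a variable amount of its microvillar membrane. Write the central signal as roughly d × a, where d is transporter density and a is the membrane area sampled. Retrieval lowers d, but a passage through open lumen lowers a, and the product cannot distinguish them. Dividing by cytoplasmic or total signal leaves a in the result.

We therefore need a position where a is steadier. Tight junctions border the canalicular membrane, so two resolved, equally bright Zo-1 peaks mark two places where membrane lies in focus. Keep only such profiles, and define M as the Bsep summed in 0.5 µm windows centered on both peaks.

Retrieved protein moves into the adjacent cells. Define N as the signal in the next 0.5 µm on each side, and F as that in a deeper 1 µm window on each side. Retrieval shifts signal from M toward N and F, so M/(N + F) falls, while overall staining brightness cancels. The center is left out. Compare the ratio between groups using animal means.

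This optical model is untested. You can probe it by checking whether central values scatter more than junction values among sham profiles.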